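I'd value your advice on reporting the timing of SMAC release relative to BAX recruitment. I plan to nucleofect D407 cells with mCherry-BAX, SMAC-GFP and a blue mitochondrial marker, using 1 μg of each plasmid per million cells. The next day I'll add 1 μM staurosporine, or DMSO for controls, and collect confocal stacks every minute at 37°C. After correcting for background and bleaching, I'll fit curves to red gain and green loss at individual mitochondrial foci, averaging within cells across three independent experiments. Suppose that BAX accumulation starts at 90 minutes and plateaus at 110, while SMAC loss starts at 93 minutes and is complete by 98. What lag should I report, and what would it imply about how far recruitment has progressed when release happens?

Your red signal follows tagged BAX from the cytosol into mitochondrial foci, leaving out endogenous BAX and clusters too small to detect. Extra BAX could speed recruitment, and extra SMAC could promote caspase feedback. However, SMAC stays in the intermembrane space until permeabilization, so it has little opportunity to alter the preceding lag. Both signals also come from the same mitochondria, so earlier commitment shifts them together. Expression may change the exact minutes, but moving release to the plateau would take a 12 to 17 minute relative shift, which is unlikely.

Your green signal leaves the mitochondria and is then diluted or degraded, neither of which undermines local loss as a measure of release. A focus drifting out of view could mimic that loss, but your stacks and blue marker distinguish the two.

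I would report an onset-to-onset lag of about 3 minutes, with roughly one-minute resolution, for these reporter-expressing cells. Release begins 15% of the way through the 20-minute recruitment period and finishes 40% of the way through, 12 minutes before the plateau. Those percentages equal fractions of final BAX signal only if the rise is linear, so read the actual fractions from your fitted curves at 93 and 98 minutes. Release happens early in recruitment, and much of the BAX accumulates afterwards.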